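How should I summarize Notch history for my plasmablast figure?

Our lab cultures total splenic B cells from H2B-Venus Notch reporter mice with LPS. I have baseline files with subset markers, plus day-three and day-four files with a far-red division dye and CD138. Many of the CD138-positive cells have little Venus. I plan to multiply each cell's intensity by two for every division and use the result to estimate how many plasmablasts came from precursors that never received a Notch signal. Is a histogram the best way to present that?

That histogram would not identify unsignaled precursors. Your calculation assumes that signaled cells start bright and then lose Venus only by dividing. Yet at the same division number, B cells further into plasma cell differentiation are more frequently Venus-low. In addition, roughly half of marginal zone cells, a Notch-dependent population, are dimmer than typical follicular cells before culture. They keep high Hes1 and have more Ki-67, Irf4 and Blimp1, so the precursors you would call unsignaled may be signaled cells that are especially ready to respond.

Here is what I would do instead.

1. Open the baseline files and view follicular and marginal zone cells separately. Wherever there are two Venus peaks, put a gate in the trough. Give the percentage below it and the median of the upper peak.
2. Plot Venus against the division dye for each harvest. Most cells should fade as they divide, with a small group remaining bright.
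3. Select one well-populated generation, divide it into negative, intermediate and high CD138 bins, and calculate the Venus-low percentage using one common threshold. Expect an upward trend. Make this your main panel, because unequal division cannot account for it.
4. Sort dim and bright cells and quantify Hes1 or Dtx1. High expression in dim cells warns against calling them unsignaled, though it does not prove current signaling, since these genes have other inputs. In plasma cells, Notch2 and its targets also decline, which supports a real shutdown but says little about their ancestors.
5. Start separate cultures from bright and dim founders, recording their initial fluorescence, F0. Subtract background throughout, and compare generation n with F0/2^n. A deficit points to extra loss, and an excess points to new production. Stop where the prediction reaches background.

The last step is a proposed control, and it matters because your mixed culture cannot distinguish faster reporter loss from dim founders differentiating preferentially. Chromatin reorganization and faster degradation are both unproven explanations. These patterns are correlations from a single reporter line, so determine their size in your own cells.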